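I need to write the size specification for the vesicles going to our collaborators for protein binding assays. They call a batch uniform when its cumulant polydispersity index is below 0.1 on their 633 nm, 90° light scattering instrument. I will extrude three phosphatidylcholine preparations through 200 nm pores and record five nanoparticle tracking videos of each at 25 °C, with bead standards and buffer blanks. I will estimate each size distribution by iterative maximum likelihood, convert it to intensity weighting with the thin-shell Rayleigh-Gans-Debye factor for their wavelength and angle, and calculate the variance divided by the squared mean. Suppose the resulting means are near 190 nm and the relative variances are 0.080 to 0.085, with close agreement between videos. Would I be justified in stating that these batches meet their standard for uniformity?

My margin is only 0.015 to 0.020, so a modest systematic difference between my number and theirs could decide the matter. Agreement between videos shows repeatability without addressing that. The beads check my size scale, the blanks exclude particles from the buffer, and maximum likelihood deals with the broadening caused by short tracks. A thin shell is also a reasonable optical model for mostly unilamellar vesicles.

Am I calculating the same quantity as their instrument? The cumulant index is the intensity-weighted relative variance of the decay rates, which are proportional to diffusion coefficients and hence to inverse diameter. Mine is the relative variance of diameter. The two agree for a very narrow or a lognormal distribution, but my standard deviation is about 55 nm on a mean of 190 nm, which is broad enough for shape to matter.

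Their optics give me reason to doubt a lognormal shape. At 633 nm and 90° in water, the thin-shell form factor falls to zero near a diameter of 340 nm. That suppresses the large end of the distribution, while taking reciprocals magnifies the small end. If the weighted diameters followed a gamma distribution, for example, my 0.080 to 0.085 would become about 0.095 to 0.102 in inverse diameter. A heavier tail of small vesicles would push it higher, and those dim vesicles are the ones tracking most easily misses. I could thus certify a batch that fails on arrival, with neither instrument at fault.

Recalculating in terms of diffusion coefficients would give me a better prediction. This close to the limit, however, the fitting range and noise in their own cumulant analysis could still tip the verdict, and I cannot say with confidence which side these batches will fall on.

I would not state that they meet the standard. I will report the mean and relative variance as estimates derived from particle tracking, and send an aliquot of each batch for measurement on their instrument before calling it uniform.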